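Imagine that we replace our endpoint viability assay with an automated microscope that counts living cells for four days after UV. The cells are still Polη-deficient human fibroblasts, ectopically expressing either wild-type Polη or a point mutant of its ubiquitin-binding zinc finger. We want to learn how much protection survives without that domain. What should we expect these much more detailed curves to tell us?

Expect a detailed description of that one mutant. However you count these cells, a zinc finger point mutant can accumulate poorly on chromatin and protect much less than a nuclear-targeted truncation lacking the finger. Two curves can therefore hide substantial rescue. Add wells expressing residues 1–511 with a C-terminal nuclear localization signal, match expression and targeting, and fractionate parallel cultures to measure chromatin association. The truncation cannot settle the matter alone, because it might bypass a real need. If only the truncation rescues, conclude that the requirement depends on the construct.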